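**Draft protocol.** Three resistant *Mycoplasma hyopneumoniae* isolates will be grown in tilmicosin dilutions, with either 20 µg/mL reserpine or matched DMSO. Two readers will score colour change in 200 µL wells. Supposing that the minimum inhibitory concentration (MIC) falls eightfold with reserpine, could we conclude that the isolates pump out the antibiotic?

**Comments.** This inference assumes that the blocking treatment leaves everything else working. Pushed too hard, an intervention disables the system that supplies the readout. Strong optical silencing of inhibitory neurons, for example, can lastingly disrupt mouse cortex, possibly obscuring what those neurons normally do.

Here the readout is acid from growing bacteria. Slower growth can lower the apparent MIC, so an eightfold fall would leave efflux unproven.

Although used in other mycoplasmas, 20 µg/mL reserpine inhibits this species by itself. On limited strain evidence, 5 µg/mL preserves growth yet can reveal shifts of several hundredfold. Revise accordingly:

1. Use 5 µg/mL reserpine.
2. Require each isolate's reserpine-only and solvent-only wells to turn together, lowering the dose otherwise.
3. Check that daily colony counts match over 96 hours.
4. Then take a reproducible fall of fourfold or more as support for efflux.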